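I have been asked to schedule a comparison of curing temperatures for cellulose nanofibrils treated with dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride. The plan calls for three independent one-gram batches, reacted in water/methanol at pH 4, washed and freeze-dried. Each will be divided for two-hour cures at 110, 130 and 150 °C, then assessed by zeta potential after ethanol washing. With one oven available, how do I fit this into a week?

Before booking anything, I notice that the variable we are studying acts only after a separation. A finishing step can secure only what is delivered to it. If the reagent is still loose when the liquid is discarded, every version of that step will look equally useless.

That is what I should expect here. At pH 4, water washing leaves only traces of this silane, probably because too little has condensed. All nine portions would enter the oven nearly bare. The replicates would agree nicely, and I might report that temperature makes no difference.

So the schedule needs room for a day at pH 8, which is known to give wash-resistant cationic fibrils. On Monday, for each batch, I will stir 83 mL of 42 wt% methanolic silane in 333 mL water at pH 8 for two hours. I will add 33 g of 3 wt% fibrils premixed with 133 mL methanol, recheck the pH and stir for 24 hours unheated. Washing falls on Tuesday, freeze-drying runs until Thursday, and the three cures follow that day. Friday is for ethanol washing, zeta potential against untreated fibrils, and electron microscopy to see how much aggregate the higher pH has cost us.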